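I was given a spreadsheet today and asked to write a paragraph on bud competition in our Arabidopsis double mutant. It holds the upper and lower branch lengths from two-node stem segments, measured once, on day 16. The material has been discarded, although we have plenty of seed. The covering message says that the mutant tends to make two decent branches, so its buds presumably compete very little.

I can't conclude that yet. One branch might have suppressed the other, stopped, and then been caught up. Longer length over total length would end near 0.5, just as if they had grown together. I'll call these data ambiguous and repeat with daily measurements, including wild type. For each segment I'll plot upper against lower length and connect the days, then compare how often each shape occurs. Tracks that follow the diagonal would support weak competition. Tracks that hug an axis before swinging toward the diagonal would fit strong inhibition followed by release.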